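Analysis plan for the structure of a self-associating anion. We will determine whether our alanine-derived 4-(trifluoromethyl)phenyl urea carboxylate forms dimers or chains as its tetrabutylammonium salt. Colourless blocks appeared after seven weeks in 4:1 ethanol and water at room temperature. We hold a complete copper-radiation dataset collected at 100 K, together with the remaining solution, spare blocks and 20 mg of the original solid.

We will settle the para substituent's identity before interpreting packing. Under these conditions CF₃ may hydrolyse to COOH, adding a hydrogen-bond donor that a restrained fluorine model would hide. Precedent is slight, so neither outcome will be assumed.

The primary tests will be an omit map and accurate mass. With the terminal atoms removed, two peaks roughly 123° apart on a planar carbon will indicate carboxyl. Three peaks roughly 106° apart, or an annulus, will indicate CF₃. Solution, washed blocks and original solid will be compared by negative electrospray for a 23.998 Da decrease. Fluorine NMR near −60 ppm will provide supporting evidence.

If carboxyl is found, we will refine its oxygens freely, assign the proton from density, bond lengths and short O···O contacts, and recount the cations. We will report that product separately and attempt faster, dry regrowth of the parent. Split CF₃ sites will require evidence of fluorine, and a mixed model will require both species in the blocks.

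Dimers or chains will be assigned only once residual density, displacement parameters, charge and mass are all satisfactory.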